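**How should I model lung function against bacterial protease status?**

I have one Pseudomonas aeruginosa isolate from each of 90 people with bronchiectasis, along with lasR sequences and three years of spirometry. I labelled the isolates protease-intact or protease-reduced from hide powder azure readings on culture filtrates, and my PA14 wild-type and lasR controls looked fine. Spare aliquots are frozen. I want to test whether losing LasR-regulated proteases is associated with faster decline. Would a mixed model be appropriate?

Fitting it now could count patients with deficient isolates in your intact group, blurring or distorting the association. Hide powder misses protease loss in some clinical lasR mutants, even when reference controls work. Its error rate is unknown, so relabel using casein and elastin first.

Match the spare filtrates by harvest OD600. Spot 30 µL on 6 mm disks on skim milk agar, and measure clearing beyond the disk diameter after 16 hours at 37°C. Also shake 100 µL with 10 mg Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂ (pH 7.5), at 37°C for 6–18 hours, then centrifuge and measure blanked A495.

Calibrate against wild-type dilutions, with medium and heated filtrate as negatives. Blind to genotype and outcome, place thresholds between parent and lasR mutant controls, ideally including clinical pairs. Label isolates reduced if both activities are low, even with normal hide readings, and intact if both persist. Retest the rest, keeping persistent splits separate.

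Then fit your mixed model with a status-by-time interaction and patient-level random intercepts and slopes.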